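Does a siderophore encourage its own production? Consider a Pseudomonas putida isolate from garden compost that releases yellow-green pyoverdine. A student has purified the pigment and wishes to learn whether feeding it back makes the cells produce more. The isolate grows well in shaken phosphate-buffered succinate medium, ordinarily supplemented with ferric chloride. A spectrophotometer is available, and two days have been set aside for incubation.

The decisive choice is the iron salt, because it determines what untreated cells do. In aerated, neutral phosphate medium, 2 µM ferric chloride leaves them iron-limited and strongly pigmented. Extra pyoverdine improves their iron supply and therefore appears inhibitory. By contrast, 2 µM fresh ferrous sulfate can keep production negligible throughout the incubation, with no synthetic chelator. Treated cultures may finish at similar concentrations on both salts, yet lie below one control and above the other. Induction should be judged against the ferrous control.

Begin with acid-washed flasks and phosphate-buffered medium containing 4 g/L succinic acid at pH 7, omitting iron. Add pyoverdine to replicate flasks at 0, 1, 3 and 10 µM. Only then add iron, so that the pigment can bind it before it precipitates. Prepare a 1 mM stock of ferrous sulfate heptahydrate (27.8 mg per 100 mL), pass it through a 0.2 µm filter, and use it at once at 2 mL per liter. Set up matching ferric chloride flasks.

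After a light inoculation, shake at room temperature for two days. Remove the cells and read absorbance at 400 nm in a 1 cm cuvette:

Net synthesis (µM) = A400/0.019 − added pyoverdine (µM).

Three controls guide interpretation. First, unsupplemented ferrous cultures must grow while making almost no pigment. If they fail this test, find the lowest repressing iron concentration. Second, binding is one-to-one, so the 1 µM dose leaves 1 µM iron over. If that amount alone represses, sequestration is an unlikely explanation for induction. Third, where available, a foreign pyoverdine controls for iron delivery. Confirm that it supports a mutant lacking the isolate's own pyoverdine receptor, since unusable pigments induce by starvation.

The evidence for these conditions is narrow, so establish the baseline for every new strain or medium. Repression does not demonstrate that iron remains ferrous, and induction is consistent with receptor signaling without proving it.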